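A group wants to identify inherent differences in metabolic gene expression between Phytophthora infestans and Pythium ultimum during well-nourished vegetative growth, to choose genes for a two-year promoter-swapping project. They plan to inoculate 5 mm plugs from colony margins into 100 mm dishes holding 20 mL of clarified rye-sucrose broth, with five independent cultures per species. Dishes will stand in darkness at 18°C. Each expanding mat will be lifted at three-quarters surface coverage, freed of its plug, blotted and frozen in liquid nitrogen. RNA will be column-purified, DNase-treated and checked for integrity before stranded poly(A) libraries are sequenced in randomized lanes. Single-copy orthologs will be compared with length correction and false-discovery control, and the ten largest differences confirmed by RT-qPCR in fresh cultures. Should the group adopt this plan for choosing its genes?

Suppose the promoter swaps lead nowhere, even though the RNA was intact, the replicates agreed and RT-qPCR confirmed all ten differences. We would then look for something that reproducibly differed between the cultures besides the species.

Sequence differences could bias counts, but single-copy orthologs and length correction address much of that, and residual bias is unlikely to dominate the largest effects. Old inoculum could contribute stressed tissue, but the plug is removed. The shared temperature suits Phytophthora better, yet both organisms grow well at 18°C, so it is a reasonable common condition.

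The harvest rule is harder to dismiss. Pythium ultimum spreads much faster, and as a rough estimate it may reach three-quarters coverage in two or three days, while Phytophthora infestans may need a week or more. Their mats also differ in density. Equal area therefore tells us little about how much each has consumed from just 20 mL of unstirred broth. Sucrose may remain plentiful while amino acids or other scarce nutrients run down, and a margin can keep expanding while the older interior goes short.

That matters because nutrient limitation strongly regulates transporters, nitrogen assimilation and catabolic enzymes, which are the very genes we are ranking. We could be comparing a fed organism with a hungry one and calling the difference inherent. Fresh cultures grown in the same way would recreate that contrast, so RT-qPCR would confirm it. Nothing in the plan shows that both species are well nourished at harvest.

We should regard this as a substantial risk, and can be fairly sure it warrants two changes before committing two years. First, grow both species with frequent broth replacement, using a pilot that measures sugar and amino nitrogen in spent medium to keep both near starting levels. Second, run the RT-qPCR confirmation on replenished cultures at both an early, small-mat stage and the planned harvest size, choosing only genes whose species difference holds at both.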